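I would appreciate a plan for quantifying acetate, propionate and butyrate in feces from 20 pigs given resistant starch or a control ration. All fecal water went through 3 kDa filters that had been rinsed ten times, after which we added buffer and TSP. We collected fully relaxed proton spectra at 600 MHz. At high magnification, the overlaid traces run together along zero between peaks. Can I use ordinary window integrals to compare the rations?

Yes, ordinary integration is appropriate. Fecal integrals become misleading when broad, variable signal lies under the peaks at 1–5 ppm, as can happen with Bligh–Dyer extracts or fecal water that has only been centrifuged. Your samples were all ultrafiltered, and their baselines coincide at zero. Further background subtraction would offer nothing and could trim real peaks.

1. Check the phasing and reference TSP to 0 ppm.
2. Integrate acetate near 1.92 ppm, propionate near 1.06 ppm and butyrate near 0.90 ppm, using consistent limits. Inspect each for neighbors, particularly valerate and isovalerate near butyrate, and fit any overlapping signals.
3. Calculate the tube concentration as the TSP concentration multiplied by the metabolite-to-TSP area ratio and by 9/N. The proton count N is three for each of these methyl signals.
4. Account for buffer dilution, extraction volume and fecal mass, stating whether you used wet or dry weight.
5. Compare rations with Welch's t-test if pigs were assigned and fed individually, or use the pen as the unit if rations were assigned by pen.

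Report the differences with confidence intervals, and allow for testing three acids.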